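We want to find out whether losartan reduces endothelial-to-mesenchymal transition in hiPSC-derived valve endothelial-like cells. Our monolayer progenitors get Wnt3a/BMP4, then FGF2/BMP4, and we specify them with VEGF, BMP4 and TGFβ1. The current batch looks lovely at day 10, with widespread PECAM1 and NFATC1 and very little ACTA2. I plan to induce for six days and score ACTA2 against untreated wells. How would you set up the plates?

I would rederive the cells first, unless you have shown that they stay endothelial until day 16. BMP4 and TGFβ1 both promote the transition, which probably explains why batches like yours can stain beautifully and then turn mesenchymal untreated. That would shrink the induction window in which you hope to see losartan act.

Replate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for the first day. Feed every other day, leaving out BMP4, TGFβ1 and FGF2. From day 10, keep controls on that full VEGF dose. In induced wells, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, plus losartan or vehicle.

Before interpreting the drug, compare day-10 cells with both uninduced and induced day-16 cells. Controls should still be cobblestoned, with PECAM1, nuclear NFATC1 and no marked rise in COL1A1, POSTN, CDH2 or TWIST1. Expect ACTA2 in roughly 15% of controls and half of induced cells. The evidence is thin and results vary between labs, so repeat this check for each line.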